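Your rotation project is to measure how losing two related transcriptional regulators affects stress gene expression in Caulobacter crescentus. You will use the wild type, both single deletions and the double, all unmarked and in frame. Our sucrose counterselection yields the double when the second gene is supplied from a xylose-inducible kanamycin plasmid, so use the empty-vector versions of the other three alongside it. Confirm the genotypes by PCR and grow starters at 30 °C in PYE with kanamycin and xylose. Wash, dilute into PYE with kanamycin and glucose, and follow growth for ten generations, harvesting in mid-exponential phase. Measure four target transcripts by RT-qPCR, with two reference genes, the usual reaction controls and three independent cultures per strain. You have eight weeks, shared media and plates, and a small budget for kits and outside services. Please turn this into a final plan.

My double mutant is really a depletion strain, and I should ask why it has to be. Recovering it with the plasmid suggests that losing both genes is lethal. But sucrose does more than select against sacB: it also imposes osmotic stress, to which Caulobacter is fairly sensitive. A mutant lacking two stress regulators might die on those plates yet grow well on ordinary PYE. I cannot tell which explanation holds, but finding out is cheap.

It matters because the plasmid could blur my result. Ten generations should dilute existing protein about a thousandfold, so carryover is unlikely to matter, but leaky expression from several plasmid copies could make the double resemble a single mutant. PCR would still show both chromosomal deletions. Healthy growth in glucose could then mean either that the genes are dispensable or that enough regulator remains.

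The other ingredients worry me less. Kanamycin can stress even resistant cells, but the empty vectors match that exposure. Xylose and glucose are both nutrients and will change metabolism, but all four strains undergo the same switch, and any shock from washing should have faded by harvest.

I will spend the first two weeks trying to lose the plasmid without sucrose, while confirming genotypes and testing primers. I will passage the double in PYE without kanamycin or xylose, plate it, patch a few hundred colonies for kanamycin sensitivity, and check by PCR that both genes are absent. If a sensitive colony appears, what else could explain its survival? It might carry a suppressor, which that PCR would miss and which could itself alter stress transcripts. Agreement among clones would not settle this, since a mutation acquired during construction would be in all of them. I will use the outside budget to sequence the parent, the complemented strain and the cured clones. For any extra mutation, I will restore the intact gene and see whether growth suffers.

A sound cured double also removes the reason for empty vectors, kanamycin and the sugar switch. I will grow it beside plasmid-free wild type and singles in plain PYE, with three cultures each, recording growth and harvesting in mid-exponential phase for the planned RT-qPCR. If curing fails, or yields only very sick or suppressed clones, I will return to the original protocol, measure the remaining regulator and describe those cells as depleted.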